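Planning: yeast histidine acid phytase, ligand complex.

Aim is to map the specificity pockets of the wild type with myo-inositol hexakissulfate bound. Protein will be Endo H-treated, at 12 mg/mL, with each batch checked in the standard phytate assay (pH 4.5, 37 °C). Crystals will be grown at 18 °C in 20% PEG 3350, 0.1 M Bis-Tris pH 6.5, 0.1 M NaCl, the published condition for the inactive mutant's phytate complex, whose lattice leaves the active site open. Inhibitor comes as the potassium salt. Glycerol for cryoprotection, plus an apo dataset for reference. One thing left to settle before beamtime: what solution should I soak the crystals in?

The easy choice would be mother liquor plus inhibitor and glycerol, so I should ask whether anything separates my experiment from the published one. Access ought to be fine if I get the same open lattice, and trimming the glycans makes obstruction less likely. Turnover is no concern either, because the sulfate analogue resists the hydrolysis that would destroy phytate in wild-type crystals. The potassium salt should dissolve readily, with no divalent metals present to precipitate it.

That leaves pH. I check activity at 4.5 but would be soaking at 6.5, where many yeast phytases have little activity. Some of that loss may be purely catalytic, but some could reflect binding. The catalytic aspartate has to be protonated to do its job, and two units higher it and neighbouring carboxylates are more likely to be charged, while histidines lose positive charge. My inhibitor carries six sulfates that stay ionised at either pH, so the pocket could become considerably less welcoming. The mutant complex does not reassure me, since it used a different ligand and the inactivating substitution may itself have changed the site's charge. Every batch could pass my assay and still give an empty or weakly occupied site.

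I need not regrow anything to address this, because the solvent channels will let me exchange the buffer. Acetate suits pH 4.5 and should compete far less for the site than citrate would. The cost is that acidification might crack the crystals, which argues for a gradual transfer with slightly more precipitant.

I will soak in 22% PEG 3350, 0.1 M sodium acetate, 0.1 M NaCl and 10 mM inhibitor, adjusted to a final pH of 4.5, then cryoprotect in that same solution containing 20% glycerol. I will step the crystals down through pH 5.5 and 5.0, and take the apo crystals through identical transfers without inhibitor. Binding at 6.5 remains possible, but I think the acidic soak has clearly better odds.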